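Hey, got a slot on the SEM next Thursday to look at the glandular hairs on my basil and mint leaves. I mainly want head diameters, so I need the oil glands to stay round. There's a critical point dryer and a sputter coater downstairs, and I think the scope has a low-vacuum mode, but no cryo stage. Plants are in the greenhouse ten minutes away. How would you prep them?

I'd image them fresh and uncoated in low vacuum. The roundness comes from oil held under a thin cuticle, and the solvents used for critical point drying extract it, often leaving heads shrunken or collapsed.

Bring the plants over in pots, watered the day before. Just before loading, cut a 5 mm square, handling only the edges, and stick it on a carbon tab, lower surface up. Start around 10 kV and 50 to 100 Pa with the backscatter detector and a modest beam current. Load one piece at a time and aim to finish within 10 to 15 minutes. Rephotograph your first gland at the end to check for shrinkage.

Measure heads that face you squarely, keeping the large peltate and small capitate glands separate. About 30 per plant, from matched leaves on three to five plants, is a good start.

Confirm low vacuum this week, and ask about a Peltier stage with environmental mode, which would slow drying. If it's high vacuum only, take dental silicone impressions of fresh leaves, cast them in epoxy and sputter coat the casts. Keep glutaraldehyde fixation and critical point drying for fine surface detail.

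Before Thursday, photograph fresh leaves under a calibrated light microscope. Peltate heads are roughly 60 to 100 µm across, so you'll have both a shrinkage check and backup measurements.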